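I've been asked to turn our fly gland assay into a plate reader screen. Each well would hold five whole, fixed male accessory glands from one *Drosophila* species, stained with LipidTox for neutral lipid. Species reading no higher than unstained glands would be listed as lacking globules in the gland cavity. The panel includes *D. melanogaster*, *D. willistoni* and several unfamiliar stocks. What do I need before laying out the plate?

A quick readout could put *D. willistoni* on the wrong list. Its globules are difficult to detect by LipidTox imaging in intact glands, although they stain after puncture. I don't know how far that carries over to whole-well fluorescence or our unfamiliar stocks, but one number per well would give me no warning. It also can't tell me whether a signal comes from the cavity.

I therefore need microscopy behind the calls, especially the low ones. I'll stain a few punctured and intact glands per stock beside matching *D. melanogaster* positives, using LipidTox at 1:50 in phosphate-buffered saline for an hour. Alongside confocal images, I'll take bright-field and differential interference contrast views to see that the secretion stayed put.

Stained globules mean present. Dark contents send more opened glands into LysoTracker Deep Red, at 1:100 for an hour, as a second opinion that isn't lipid-specific. Two dark results with a working control mean none detectable. Spillage, control failure or disagreement means a repeat.

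I'll set the spreadsheet to return "unknown" for low wells until those images exist.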